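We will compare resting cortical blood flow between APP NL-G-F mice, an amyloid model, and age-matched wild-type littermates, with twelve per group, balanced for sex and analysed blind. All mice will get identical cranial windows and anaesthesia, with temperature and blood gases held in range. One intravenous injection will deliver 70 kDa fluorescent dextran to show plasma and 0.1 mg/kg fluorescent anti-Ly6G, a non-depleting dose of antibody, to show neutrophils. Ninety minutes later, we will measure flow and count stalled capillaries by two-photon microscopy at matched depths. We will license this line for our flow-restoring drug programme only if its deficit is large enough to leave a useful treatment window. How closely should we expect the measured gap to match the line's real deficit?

The gap will reflect the line's real deficit only if your preparation affects both genotypes about equally. Windows and anaesthesia can both alter flow, and amyloid vessels may respond somewhat differently, but identical handling with controlled temperature and blood gases gives little reason to expect a large distortion. The dextran could thicken plasma, although at ordinary tracer doses that effect is small and shared by both groups.

The antibody is different because it binds cells that may cause the deficit. Neutrophils lodging in capillaries contribute to reduced flow in amyloid mice, and anti-Ly6G at higher doses can release those stalls quickly, before the cells are depleted. A non-depleting dose is therefore not necessarily inert.

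Is yours too small to matter? A 25 gram mouse receives 2.5 micrograms, which at 150 kDa is about ten trillion molecules, or roughly 15 nanomolar in plasma. A few million circulating neutrophils, even allowing several hundred thousand binding sites each, offer only about a trillion sites. You could therefore coat much of their Ly6G, and ninety minutes leaves ample time for adhesion to change. Coating does not prove that stalls will clear, but the dose cannot be assumed harmless.

Giving both groups the same injection would not cancel this. Wild-type mice have few stalls to release, whereas the amyloid mice may have many, so flow would rise mainly in the group whose deficit you are measuring. Your label would be acting as a partial treatment, and neither blinding nor more animals would reveal it.

I would treat the planned gap as at risk of understating the real deficit, possibly enough to make you reject a useful line. I am fairly sure of the direction of any bias, but unsure of the size at this dose, and results on whether the antibody raises flow differ between labs. Measure flow and stalls with dextran alone first, and base the licensing decision on those numbers. You can then inject the antibody and revisit the same vessels to identify the cells in the remaining stalls.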